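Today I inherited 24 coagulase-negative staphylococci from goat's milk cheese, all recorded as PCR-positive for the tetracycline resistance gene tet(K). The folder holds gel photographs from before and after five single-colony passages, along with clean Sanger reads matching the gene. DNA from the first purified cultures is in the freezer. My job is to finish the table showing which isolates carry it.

I am tempted to tick all 24, but nothing here measures how much gene is present. Trace template, a thousandfold or more below carrier levels, can stay detectable through five passages and sequence perfectly well.

I need copies per genome. I will run qPCR for tet(K) and single-copy *tuf* on the frozen DNA, quantify both against standards, and take the ratio. About one or more earns a tick, around 0.001 or less gets marked "trace", and anything between needs separate colonies tested. Those cutoffs are unvalidated, so I will check representative genomes too.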